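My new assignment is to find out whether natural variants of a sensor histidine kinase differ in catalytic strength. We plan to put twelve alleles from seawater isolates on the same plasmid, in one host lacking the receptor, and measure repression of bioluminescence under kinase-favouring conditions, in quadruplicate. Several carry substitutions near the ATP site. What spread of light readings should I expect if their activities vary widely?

Differences between the isolates' genetic backgrounds would be most people's concern, but the common host removes them. I'm more troubled by expecting a signal several steps downstream to scale with its source. If the later steps fill up early, strong and weak sources give much the same answer. Cells that make only a tenth of their usual amount of the receptor US28 keep roughly half its signal, probably because a little receptor nearly saturates the machinery below it.

Here the source is autophosphorylation, and the step that fills up is repression. I should expect dead alleles to glow, while markedly weakened ones may be as dark as the best. The spread will tend to be too narrow, and I could wrongly report that natural substitutions hardly affect catalysis. I can't predict how many would be hidden.

Full repression can survive the loss of much kinase activity, so I need to assay the enzyme itself. A Western would only show that it's present, and more wells would only measure the same darkness more precisely. I'll purify the dark variants first, with the reference receptor and a histidine-to-alanine negative control. After incubation with [γ-32P]ATP and SDS-PAGE, I'll divide label by Coomassie-stained protein and rank the alleles by their linear-range slopes, from at least three runs.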